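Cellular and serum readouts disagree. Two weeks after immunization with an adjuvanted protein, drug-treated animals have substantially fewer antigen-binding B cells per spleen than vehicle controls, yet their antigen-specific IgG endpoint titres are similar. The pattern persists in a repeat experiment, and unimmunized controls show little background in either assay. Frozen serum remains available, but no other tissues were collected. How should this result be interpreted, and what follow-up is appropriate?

Both results are probably real, because the assays measure different things. Day 14 IgG comes substantially from early extrafollicular plasmablasts, whereas antigen-binding splenic B cells are then mostly germinal centre and memory cells. My leading interpretation is that the drug reduces the germinal centre response while sparing early antibody production. IgG also persists for about a week in rodents, so titres lag behind cellular changes.

Alternatively, endpoint titres may be too coarse to show a twofold difference, or antibody may come from draining nodes, particularly after subcutaneous or intramuscular immunization. The drug could also lower surface B cell receptor levels, making cells harder to detect.

I'd follow up in this order.

1. Reanalyse the flow files. Compare antigen-binding frequency with total B cell numbers to distinguish selective loss from general depletion. Check probe brightness for receptor downregulation, and separate germinal centre cells if the panel allows.
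2. Rerun the sera as full dilution curves against a pooled standard, comparing midpoints or interpolated units. Add IgM and IgG subclasses, since total IgG can conceal altered switching. Aliquot at the first thaw.
3. Measure avidity with a urea wash ELISA, typically 6 M for 10 minutes, or compare binding to low and high hapten densities if you used a conjugate. Lower avidity supports impaired maturation, although a normal result this early doesn't exclude it.
4. Repeat with harvests around days 7, 14 and 28, using six to eight animals per group. Collect spleen, draining nodes and bone marrow. Measure germinal centre and follicular helper T cells by flow, and antibody-secreting cells by ELISpot, because IgG plasma cells have little surface receptor and escape probe staining.
5. Boost a separate cohort after drug washout to test memory.

Falling late titres, fewer marrow plasma cells or weak recall would establish a functional defect. Normal results with preserved node responses would favour an effect confined to the spleen. For now, report fewer splenic antigen-binding B cells with no detectable change in day 14 IgG titre.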